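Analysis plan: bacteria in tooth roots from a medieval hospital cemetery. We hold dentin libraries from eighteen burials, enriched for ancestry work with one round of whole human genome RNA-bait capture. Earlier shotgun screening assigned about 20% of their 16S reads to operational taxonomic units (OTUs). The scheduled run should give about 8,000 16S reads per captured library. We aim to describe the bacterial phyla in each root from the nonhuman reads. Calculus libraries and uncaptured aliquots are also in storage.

The shotgun rate suggests 1,600 assigned reads per library, but capture can sharply reduce OTU assignment while the proportion of reads aligning to a 16S database holds steady. Even calculus that stays below 1% human can lose about half its assignment rate, and dentin can lose more. Longer human fragments after capture do not signal better assignment. The cause is unknown.

1. We will forecast assigned reads as N × p × r, where N is the captured 16S count, p is the shotgun assignment rate, and r is the captured rate divided by the shotgun rate. Starting with r = 0.15–0.3 for dentin, 8,000 × 0.2 × r gives only 240–480 reads.

2. Because these factors rest on limited evidence from one protocol, we will measure r by sequencing several libraries before and after capture. Both versions will undergo identical local Bowtie2 alignment to SILVA and closed-reference QIIME picking against Greengenes at 97% identity. We will record 16S proportion and assignment rate separately.

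3. We will set the budget from that ratio. If captured dentin yields too little to profile, we will sequence the uncaptured aliquots. Any captured calculus will start at r = 0.5 and twice the shotgun depth.

4. Before ordering more reads, we will check duplication, which capture can raise by tens of times.

5. If assignment falls, we will inspect rejected reads for host matches, low complexity, and chimeras.

6. We will choose the rarefaction depth from assigned counts and compare pairs at equal depth. Calculus tends to retain similar phylum proportions, but we will verify this for dentin. Finer ranks, diversity measures, and functional profiles will each need validation before captured and shotgun data are pooled.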